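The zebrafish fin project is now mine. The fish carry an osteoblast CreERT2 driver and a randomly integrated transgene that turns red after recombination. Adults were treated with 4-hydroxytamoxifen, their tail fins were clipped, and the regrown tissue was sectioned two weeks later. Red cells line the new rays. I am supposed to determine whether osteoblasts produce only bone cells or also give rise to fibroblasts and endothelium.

Saying "only bone" depends on trusting dark cells, but a descendant stays dark if its reporter never recombined or is not expressed in its new cell type. Another driver would inherit those weaknesses. In mice, CAG-CAT-EGFP can leave olfactory neurons blank among labelled neighbours with both P0-Cre and Wnt1-Cre, while P0-Cre with ROSA26-lacZ picks some out. Reports are mixed and may not carry over to fish, so I need to check our line directly.

1. Most importantly, I will cross the same driver to a reporter with a different promoter and insertion site.
2. I will recombine each reporter with an early ubiquitous Cre, raise the fish, and examine two-week regenerates. For each cell type, coverage is the number of labelled marker-positive cells divided by all marker-positive cells. Coverage far below 100% makes a negative in that type uninformative.
3. That only tests expression, so I will also induce a ubiquitous CreERT2 in adults on our usual schedule. A cassette that switches in embryos might not switch in grown fish.
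4. I will stain both reporters with antibodies and take thresholds from Cre-negative fins processed alongside them.
5. I will sample many rays at several levels so that I do not miss isolated clusters, keeping fractions separate by fish, cell type and reporter. Labelled progenitors lacking their expected offspring will be a warning.
6. If the reporters conflict, I will sort the unlabelled population and use genomic PCR to look for the recombined allele. Finding it points to failed expression or detection. Finding only the intact allele does not prove that Cre was absent.
7. I will check unexpected positives with a second osteoblast driver on the validated reporter, look for Cre expression in those cells, and try Cre-independent tracing if practical.

I will exclude a fate only where the reporter passes both the second and third steps.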